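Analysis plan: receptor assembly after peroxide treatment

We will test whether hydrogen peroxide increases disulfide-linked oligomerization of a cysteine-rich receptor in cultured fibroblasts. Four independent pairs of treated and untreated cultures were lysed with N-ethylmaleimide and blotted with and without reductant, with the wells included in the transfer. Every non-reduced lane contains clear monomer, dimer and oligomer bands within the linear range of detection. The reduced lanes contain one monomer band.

A cysteine-rich protein can run entirely as oligomer in every non-reduced sample, concealing differences in crosslinking that emerge only across a matched series of reductant doses. Our non-reduced lanes already contain a measurable mixture, so the readout has room to move and that series is unnecessary.

We will calculate oligomer/(monomer + dimer + oligomer) for each non-reduced lane, subtract the untreated value from the treated value within each pair, and report the mean difference with its 95% confidence interval. The reduced lanes, normalized for loading, will estimate total receptor.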